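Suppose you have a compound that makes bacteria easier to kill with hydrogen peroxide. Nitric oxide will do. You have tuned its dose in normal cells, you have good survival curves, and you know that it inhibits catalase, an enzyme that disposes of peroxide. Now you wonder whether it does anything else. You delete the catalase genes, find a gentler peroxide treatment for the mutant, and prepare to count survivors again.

Before you begin, ask why your NO dose won. It won because catalase takes a lot of NO to inhibit. In E. coli, nearly complete inhibition needs about 0.6 mM of the donor DEA NONOate. Blocking respiration, which promotes iron reduction and Fenton damage, needs only about a twentieth of that. Abundant NO also protects, perhaps by binding iron, although that mechanism is unproven. Remove catalase, and the surplus buys you only protection. You may see no net effect and wrongly announce that there was just one target.

So bring both doses down. Begin at 0.06 mM donor and 0.5 mM peroxide, then vary each, keeping the old donor dose for comparison. At every pair, divide the combined surviving fraction by the product of the two separate fractions and take log10. Below zero means sensitization, and a single zero settles nothing.

These numbers come from one strain background and medium, so check where oxygen consumption stops in yours. With other sensitizers, expect this reversal only if they too have an opposing effect.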